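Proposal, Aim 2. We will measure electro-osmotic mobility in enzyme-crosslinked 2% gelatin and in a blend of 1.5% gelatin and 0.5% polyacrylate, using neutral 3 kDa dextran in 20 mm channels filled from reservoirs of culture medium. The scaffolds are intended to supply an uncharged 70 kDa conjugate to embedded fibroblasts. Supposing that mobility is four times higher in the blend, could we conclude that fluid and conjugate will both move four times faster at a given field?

Review. The inference treats one marker's motion as that of the liquid and of everything dissolved in it. Inside a porous solid, a marker's speed also reflects which passages it can enter and how much they impede it. When the solids differ, those influences can survive in the ratio.

A fourfold result would thus describe small dextran alone. Apparent mobility can roughly halve between 3 and 70 kDa in crosslinked gelatin, probably through sieving. In the blend it can instead rise by about half, possibly because large molecules are shut out of the slowest pores. The conjugate's advantage could be near twelvefold, and exposure times chosen to give equal doses would give unequal ones.

Other laboratories' findings are mixed, so the aim should test for this reversal. Please include 3, 10 and 70 kDa dextrans in both scaffolds, in the culture medium, with at least three channels apiece. Correct each front speed using an equal field-off interval, and derive each field from that gel's measured resistance. If larger dextrans run faster, check for residual charge, but don't presume an artifact. Wherever mobility varies with size, call it tracer transport instead of fluid velocity, and rest the claim about the conjugate on the 70 kDa comparison.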